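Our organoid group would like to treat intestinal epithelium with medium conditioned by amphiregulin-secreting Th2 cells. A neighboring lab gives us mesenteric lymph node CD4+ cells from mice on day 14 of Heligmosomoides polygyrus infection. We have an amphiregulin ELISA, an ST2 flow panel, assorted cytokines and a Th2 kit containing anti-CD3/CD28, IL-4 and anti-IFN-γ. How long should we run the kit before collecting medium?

**Best answer:** Skip the kit, which expands GATA3+ cells that make almost no amphiregulin. The worms have done the priming, so your cells now need a tissue signal. Grow them for five days on uncoated plastic in complete RPMI with human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL. Neither IL-4 nor anti-IFN-γ is needed. Spiking IL-33 into the kit helps little, because anti-CD3/CD28 still depresses the share and count of ST2+ cells. Confirm secretion by ELISA against an IL-2-only well, which should release essentially none.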